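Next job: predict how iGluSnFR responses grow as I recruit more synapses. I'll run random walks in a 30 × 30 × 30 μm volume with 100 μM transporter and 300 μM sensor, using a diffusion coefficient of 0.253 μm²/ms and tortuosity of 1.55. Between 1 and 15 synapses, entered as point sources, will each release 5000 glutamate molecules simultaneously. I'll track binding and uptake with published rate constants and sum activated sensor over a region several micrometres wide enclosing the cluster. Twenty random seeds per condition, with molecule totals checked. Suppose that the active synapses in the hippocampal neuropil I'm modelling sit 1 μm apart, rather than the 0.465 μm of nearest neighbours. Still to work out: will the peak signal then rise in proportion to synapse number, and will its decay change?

Sensor and transporters both buffer glutamate, so proportionality depends on whether neighbouring releases compete for binding sites. Assuming extracellular concentrations and a 20% extracellular fraction, each cubic micrometre holds roughly 36,000 sensors and 12,000 transporters, against 5000 molecules released. Initial capture should occur mostly within roughly 0.3 to 0.5 μm. Point sources saturate their immediate surroundings, but equally at every synapse, and at 1 μm spacing those zones barely overlap. Glutamate that later unbinds and spreads meets mostly free sites.

The summed peak should therefore rise almost proportionally, to about 15 times the single-synapse response. Decay should stay nearly unchanged, with at most slight slowing from shared transporters.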